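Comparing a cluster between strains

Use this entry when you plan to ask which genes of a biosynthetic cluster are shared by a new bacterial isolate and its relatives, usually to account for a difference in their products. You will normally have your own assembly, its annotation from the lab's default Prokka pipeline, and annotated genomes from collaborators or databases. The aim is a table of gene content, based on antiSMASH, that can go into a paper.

The usual approach is to load the annotated files into antiSMASH, but this can manufacture a gene loss. Unless told otherwise, Prokka drops coding sequences that overlap a predicted RNA. A short tRNA on the opposite strand is enough to remove an entire enzyme gene from the file, and so from the antiSMASH results. The first two steps below prevent this and matter most.

1. Obtain unannotated FASTA for every strain. Other people's annotations can hide the same genes as ours, so include the relatives.

2. Have antiSMASH find the genes, which keeps Prokka's filter out of the comparison: `antismash --taxon bacteria --genefinding-tool prodigal --output-dir isolate_out isolate.fasta`.

3. Pair genes across strains by protein similarity and order. The new identifiers say nothing about which genes correspond.

4. Add Prokka locus tags afterwards, by coordinates and strand, if you need them. This preserves the link to earlier lab records. A recovered gene will have no tag.

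5. If the old annotation is to stay in use, run it through antiSMASH as well and compare coordinates. Look hardest at long gaps holding just a tRNA, since that is what a discarded gene leaves behind. Identical lists clear the annotation for that region.

6. Search the assembly with tblastn for each gene still missing. This examines the DNA without relying on any gene call.

7. Plan a separate experiment if your argument needs a recovered enzyme to be active. A reading frame alone does not establish activity.

8. Fill in the table from the FASTA runs, so that all strains are judged alike. Mark a gene absent only after step 6. Mark a gene that has close homologues as present even when Prokka omits it, and record the conflict beside it.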